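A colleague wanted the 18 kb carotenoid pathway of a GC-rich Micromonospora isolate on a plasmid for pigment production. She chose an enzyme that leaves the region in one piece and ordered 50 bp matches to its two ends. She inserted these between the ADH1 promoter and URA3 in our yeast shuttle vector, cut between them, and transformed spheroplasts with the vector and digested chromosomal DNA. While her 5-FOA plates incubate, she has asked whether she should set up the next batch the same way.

Tucking short hooks between promoter and URA3 is customary, but that slot holds only about 130 bp, and so little homology may recover nothing from a GC-rich genome. Switching to long arms and abandoning 5-FOA would mostly yield reclosed vector.

She should screen these plates and meanwhile build a vector that has both advantages:

backbone – left arm – pADH1 – cut site – URA3 – right arm – backbone

Each arm is about 1 kb, amplified from a pathway boundary inside the restriction fragment and kept in chromosomal order and orientation. The boundaries should spare the outermost promoters. The old cassette must go, and the new one needs only a short linker containing a unique site such as PmeI.

After cutting there, she should transform with 0.1–0.2 µg vector and 2–4 µg digest, selecting the backbone marker on 1 mg/ml 5-FOA. Reclosure restores URA3 expression and kills the cell, whereas capture removes the cassette. PCR of both ends and the middle, followed by a plasmid digest, identifies complete clones.

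This layout has had little testing, but trying it costs her only a few PCRs.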